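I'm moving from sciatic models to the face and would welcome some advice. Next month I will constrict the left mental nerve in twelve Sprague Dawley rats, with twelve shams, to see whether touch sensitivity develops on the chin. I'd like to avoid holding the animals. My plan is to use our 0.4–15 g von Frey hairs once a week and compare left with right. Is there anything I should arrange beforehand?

Yes, order hairs up to 40 g and set aside about 12 days for training. Teach the rats to stand and nibble biscuit continuously from your fingers, which bares the chin and stops them investigating the hair. Tested like this, they withdraw at roughly 16–32 g, so your set would miss many thresholds.

Also take three presurgical baselines per side, and judge each side against those and your shams. The right threshold can rise after surgery, making an unchanged left look hypersensitive. Only one laboratory's evidence supports this, so plot your sides separately.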